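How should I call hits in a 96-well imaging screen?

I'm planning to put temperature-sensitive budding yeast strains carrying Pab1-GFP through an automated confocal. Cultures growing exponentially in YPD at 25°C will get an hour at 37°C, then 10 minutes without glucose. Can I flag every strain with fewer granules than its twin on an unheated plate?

Comparing heated and unheated twins is customary, but here it will flag irrelevant genes, because that hour of heat itself suppresses granules. Put wild type on both plates and check it first. If the heated wells respond poorly, cut the shift to 10 minutes in prewarmed 37°C medium. Some alleles may stay active through so brief a shift, so verify inactivation separately, especially before dismissing a gene. Call a hit only when the heated mutant loses granules while its unheated twin and the heated wild type both form them.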